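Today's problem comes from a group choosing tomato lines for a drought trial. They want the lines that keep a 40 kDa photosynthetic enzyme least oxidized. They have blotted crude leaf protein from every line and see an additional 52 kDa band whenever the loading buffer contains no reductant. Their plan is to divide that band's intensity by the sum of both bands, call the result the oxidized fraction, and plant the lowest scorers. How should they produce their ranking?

Think about how those bands get onto the image. You load a mixture dominated by Rubisco, its large subunit piles up at 50 to 55 kDa, and antibodies can stick there nonspecifically. Leave out the reductant and that background can rise. So you can get a band that vanishes on reduction and contains none of your enzyme. This group might end up ranking tomatoes by Rubisco background.

Before any arithmetic, have them overlay the signal on a total protein stain. If position and shape match the large subunit, they should provisionally call it background. Next they should run a knockout, unreduced. If the band remains, it is off-target. With no knockout, they can try preimmune serum, an unrelated antibody and secondary alone, again unreduced, or deplete Rubisco. They should also ask whether the monomer fades as the band grows.

The evidence for this effect is slim, and true complexes can run there too. But that band enters the ranking only after they show that it contains the enzyme.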